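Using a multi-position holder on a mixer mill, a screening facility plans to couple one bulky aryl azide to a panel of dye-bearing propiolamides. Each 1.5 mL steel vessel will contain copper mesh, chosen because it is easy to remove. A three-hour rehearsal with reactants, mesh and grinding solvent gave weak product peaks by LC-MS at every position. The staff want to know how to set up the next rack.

Question 1. Do uniformly weak signals mean that the facility needs another catalyst?

They do not, because every vessel shared two possible handicaps: there was no sodium ascorbate, and milling ended early. Ascorbate is usually associated with Cu(II) salts, yet it can also make metallic mesh more productive. For congested reactants, supplying it and milling for 6–8 h can turn a minor product into the major one. Repeating the original conditions across more positions would never reveal that.

Question 2. How should the next rack be run?

1. Establish that the azide withstands heating and impact. Free it of sodium azide, since copper and dichloromethane each form explosive products with that salt.
2. Clean the mesh successively in 1 M HCl, water and acetone, and cut it into 5 mm squares once dry.
3. Give each vessel five 3 mm balls, 0.025 mmol alkyne, 1.5 equivalents of azide and mesh at eight times the alkyne's weight.
4. Arrange three pairs of vessels for a representative alkyne, and add 5.0 mg sodium ascorbate (1.0 equivalent) to one member of each pair.
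5. Dispense 0.23 µL dichloromethane for every milligram of solids, mesh included.
6. Shake at 30 Hz, if the holder is rated for it. Withdraw pairs at 3, 6 and 8 h, keeping the load balanced.
7. Determine conversion by NMR with an internal standard, and schedule longer runs if it is still increasing.
8. Recover the contents in dichloromethane, wash with 1 M HCl, water and brine, and purify by chromatography.

Question 3. What would justify adopting these conditions for the panel?

The ascorbate vessels should outperform their partners at matching times. Etched mesh would support activation, although it cannot measure it. The method has little substrate coverage and this holder may grind differently, so staff should repeat the comparison with positions swapped and with a second alkyne.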